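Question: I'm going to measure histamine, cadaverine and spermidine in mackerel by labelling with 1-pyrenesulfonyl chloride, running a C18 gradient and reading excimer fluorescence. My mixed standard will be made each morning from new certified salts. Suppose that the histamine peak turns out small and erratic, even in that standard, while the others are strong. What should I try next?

Best answer: A degraded standard would be the usual suspect, but fresh solutions of certified salts make that unlikely.

Consider instead that you chemically treat the analyte before seeing it. Such treatment can distribute one substance among several forms, leaving the expected one looking scarce. Membrane proteins heated in harsh detergent do this on Western blots: much of the protein moves into an aggregate band that passes for a natural variant, and the true monomer seems minor.

Histamine has an imidazole ring that probably reacts in different tautomeric forms, although that isn't a complete explanation. Your peak might therefore be a varying share of the total, and you could abandon a usable label.

Look for the rest first. Fully labelled histamine does form an excimer, but can give three well-separated peaks with the same doubly labelled mass, whereas linear polyamines give one. Run it alone at several concentrations, comparing the entire trace with a reagent blank. Check especially just after cadaverine, and get that pair to a resolution of 1.5 or better. Then add all the confirmed areas in every run, expecting even the sum to be only about a sixth of putrescine's response.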